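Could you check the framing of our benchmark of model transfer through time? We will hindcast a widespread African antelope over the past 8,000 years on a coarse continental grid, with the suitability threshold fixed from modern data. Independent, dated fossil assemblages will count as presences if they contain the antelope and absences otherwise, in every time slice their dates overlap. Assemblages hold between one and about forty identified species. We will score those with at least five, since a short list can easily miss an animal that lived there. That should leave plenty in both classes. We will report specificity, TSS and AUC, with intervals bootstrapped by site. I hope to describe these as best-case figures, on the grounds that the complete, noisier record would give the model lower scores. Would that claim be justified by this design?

Your claim depends on how the model would score on the assemblages you discard. Short lists do miss animals, and a false absence in suitable habitat penalises a correct prediction, so removing those cases should raise the scores. Fixing the threshold from modern data prevents tuning to the fossils, and bootstrapping by site allows for the same site appearing repeatedly. Broad dates and coarse cells add mismatches, but they do so with or without the filter.

Why is a list short, though? It may reflect poor preservation or little excavation, but it may also come from a place where few species lived. In Africa over this period, such places include deserts, where even a widespread antelope may truly have been absent and where a climate model most easily predicts absence. Your cutoff could therefore remove many of the model's easiest successes, leaving it to distinguish presences from absences among richer, more similar environments.

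Suppose you retain 100 absences and the model gets 70 right. If you discarded another 100, mostly from arid sites, of which it would get 90 right, the complete record has a specificity of 0.80 against your 0.70. With sensitivity little changed, TSS would also be higher, and AUC would probably follow because those sites rank below most presences. If the discarded lists were instead poor samples of good habitat, with only 30 scored correctly, overall specificity would fall to 0.50. Both outcomes fit your description. Having plenty in each class does not distinguish them, and your intervals describe only the kinds of site you kept.

So I would not call these best-case figures. I am confident that the design does not establish an upper bound, although I cannot tell which way the scores will move. Keep the cutoff and describe the results as performance on assemblages with at least five identified species. Then score the complete record once and report it alongside, which costs little and replaces your assumption about the direction of the difference with a measurement.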